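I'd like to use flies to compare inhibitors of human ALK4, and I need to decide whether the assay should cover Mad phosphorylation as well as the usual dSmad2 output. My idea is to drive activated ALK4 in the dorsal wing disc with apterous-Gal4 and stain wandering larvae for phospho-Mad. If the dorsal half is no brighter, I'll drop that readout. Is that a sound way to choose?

Disc phospho-Mad comes from ongoing BMP signaling, plus whatever your transgene adds or removes. ALK4's fly counterpart, activated Baboon, erases the pouch gradient, perhaps by sequestering Punt, despite being able to phosphorylate Mad.

First compare dorsal-to-ventral intensity at the gradient's peaks with driver-only discs stained alongside. A decrease means ALK4 also inhibits BMP signaling. Next, knock down dSmad2, which restricts Baboon's action on Mad, with and without ALK4. Repeat the combination with Thickveins knockdown. Keep the readout, in the dSmad2-depleted background, if ALK4-dependent staining appears and persists.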